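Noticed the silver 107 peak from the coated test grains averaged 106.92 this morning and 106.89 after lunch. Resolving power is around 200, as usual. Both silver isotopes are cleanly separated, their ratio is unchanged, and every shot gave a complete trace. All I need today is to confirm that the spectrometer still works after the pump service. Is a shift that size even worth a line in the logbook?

It's worth one line as a baseline after the service, but your spectrometer is working. At a resolving power of 200, the peak is about 0.5 u wide, so 0.03 u is only 6% of its width and is consistent with ordinary drift. Your readings also sit on either side of the true mass, 106.905.

I'd write, "After pump service, Ag-107 at 106.92 (am) and 106.89 (pm), resolving power about 200, isotopes resolved, ratio unchanged, all traces complete." Add the chamber pressure for future comparison, and you're done.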